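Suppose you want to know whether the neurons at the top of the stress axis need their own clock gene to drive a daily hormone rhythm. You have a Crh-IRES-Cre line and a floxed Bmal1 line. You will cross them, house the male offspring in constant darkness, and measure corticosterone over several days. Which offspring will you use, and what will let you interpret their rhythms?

Most of you would pick Cre heterozygotes. But in floxed males, one copy leaves BMAL1 in paraventricular CRH neurons, so a normal rhythm wouldn't show that the gene is dispensable. Two copies remove the protein and roughly halve the rhythm's amplitude.

Labs differ on this, so look for yourself. Stain for CRH and BMAL1 in zero-, one- and two-copy floxed animals at the same circadian time. Keep heterozygotes if they delete well. If only homozygotes do, use them, adding Cre homozygotes without floxed Bmal1 to expose knock-in side effects. If those controls are abnormal, or neither genotype deletes, choose another deletion strategy.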